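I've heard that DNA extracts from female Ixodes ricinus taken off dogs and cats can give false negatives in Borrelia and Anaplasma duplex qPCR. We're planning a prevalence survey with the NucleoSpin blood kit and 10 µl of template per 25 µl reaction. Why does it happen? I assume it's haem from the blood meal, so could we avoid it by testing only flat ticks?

No, extracts of flat ticks can block detection completely too. The inhibitor is unidentified. Early feeding may introduce or activate it, but field origin or handling could equally explain it. Experience also differs between labs, so keep all feeding stages and check about 20 of your negatives. Spike in both targets, compare 10 µl and 2 µl with a spike-only control, and count each target's failures. If there is no inhibition, stay at 10 µl and spot-check. If 2 µl eliminates the failures, use it to retest every extract lacking either signal.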